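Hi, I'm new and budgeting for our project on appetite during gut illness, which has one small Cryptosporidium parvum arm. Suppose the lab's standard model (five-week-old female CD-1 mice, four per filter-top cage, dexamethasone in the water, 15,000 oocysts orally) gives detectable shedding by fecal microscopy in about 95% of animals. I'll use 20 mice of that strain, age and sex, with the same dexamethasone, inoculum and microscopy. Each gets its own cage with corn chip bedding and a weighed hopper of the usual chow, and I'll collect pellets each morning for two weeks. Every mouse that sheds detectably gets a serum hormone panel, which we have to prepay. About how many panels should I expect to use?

Multiplying 20 by 95% gives 19, provided that percentage describes what the inoculum does to an individual mouse. Strain, age, sex, immunosuppression, dose and detection all match. After dosing, however, the standard mice spend their time with three companions and their feces, while yours live alone.

That matters because oocysts are infectious when passed, mice eat feces, and an immunosuppressed shedder can release far more than the original 15,000. A grouped mouse whose dose fails to establish is therefore dosed again by its cage mates, with time to become positive within two weeks. Filter tops limit spread between cages but do nothing within them. Every standard cage shares this feature, so a reproducible 95% would not reveal it.

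The possible effect is substantial. If one shedder always infected its whole cage, an initial success rate of only 53% would produce 95% overall, since all four mice would escape just 5% of the time. If transmission contributes nothing, the individual rate really is 95%. Those extremes imply roughly 11 to 19 shedders, and the lab's figure cannot distinguish them.

The other differences are less persuasive. Weighing the hopper does not alter the diet, and daily collection should catch intermittent shedding. Bedding and isolation stress could have some influence, but neither gives a clear adjustment in mice already receiving dexamethasone.

Expect to use about 14 panels, and budget on that. This is an uncertain estimate within a plausible range of roughly 11 to 19. The risk, unproven in your model, is that the 95% depends partly on cage mates infecting one another, which your singly housed mice cannot do.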